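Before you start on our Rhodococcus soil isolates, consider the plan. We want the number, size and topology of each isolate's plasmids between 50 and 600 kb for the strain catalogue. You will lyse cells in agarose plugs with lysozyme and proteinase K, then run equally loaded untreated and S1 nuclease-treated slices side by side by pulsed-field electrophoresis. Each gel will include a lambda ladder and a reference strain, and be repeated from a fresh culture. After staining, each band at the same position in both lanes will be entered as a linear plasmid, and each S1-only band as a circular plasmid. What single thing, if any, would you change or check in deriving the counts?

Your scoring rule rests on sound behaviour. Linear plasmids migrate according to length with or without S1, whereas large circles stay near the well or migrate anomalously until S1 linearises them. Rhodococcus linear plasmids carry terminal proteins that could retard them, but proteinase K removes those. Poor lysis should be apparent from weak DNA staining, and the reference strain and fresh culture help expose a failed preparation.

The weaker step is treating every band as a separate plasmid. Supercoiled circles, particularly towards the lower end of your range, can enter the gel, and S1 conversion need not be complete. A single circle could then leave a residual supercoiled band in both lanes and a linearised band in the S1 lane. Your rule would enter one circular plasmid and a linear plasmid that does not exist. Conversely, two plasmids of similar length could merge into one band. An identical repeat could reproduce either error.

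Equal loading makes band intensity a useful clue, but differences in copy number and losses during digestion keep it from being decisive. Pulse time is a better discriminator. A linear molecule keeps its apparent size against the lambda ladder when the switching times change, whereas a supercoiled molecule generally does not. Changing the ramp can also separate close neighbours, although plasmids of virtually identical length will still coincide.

What would the catalogue say if such a pair were one linear plasmid and one circle? Without S1, the circle could stay in the well while the linear plasmid forms a band. After S1, the opened circle would land on that same band. You would see one band at one position in both lanes and enter one linear plasmid, losing the circle altogether. The S1 would have worked, the band really would contain linear DNA, and a fresh culture would give the same picture. Extra brightness after S1 might hint at the circle, but a low-copy one could add too little to notice.

The change I would make is therefore to treat the counts as minima. Enter each shared band as "at least one plasmid of about this apparent size, possibly linear; a co-migrating plasmid is not excluded", which also leaves room for a supercoiled circle posing as linear. Where an isolate needs an exact count, assemble its genome and blot both lanes, wells included, with a probe unique to each replicon. A retained circle's signal should move from the well to the shared band after S1.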